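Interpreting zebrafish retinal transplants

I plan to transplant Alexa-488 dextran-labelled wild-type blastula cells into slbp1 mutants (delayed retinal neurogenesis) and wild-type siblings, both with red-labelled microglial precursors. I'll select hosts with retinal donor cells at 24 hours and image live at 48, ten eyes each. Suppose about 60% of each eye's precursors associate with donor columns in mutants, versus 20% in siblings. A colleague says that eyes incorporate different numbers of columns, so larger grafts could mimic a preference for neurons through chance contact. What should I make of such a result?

Your colleague's mechanism is possible, so I'd work out how much it would take. If the siblings' 20% were entirely chance contact, reaching 60% would require about three times the effective graft coverage in mutants, or roughly four times as many columns once their contact zones overlap. Individual grafts can vary that much, but the difference would have to run consistently in one direction across ten eyes per group. You transplant before the host phenotype is visible and select both groups alike, so random incorporation should mostly add scatter.

A systematic difference deserves more thought. Comparing transplants assumes that donor cells occupy a similar share of each host tissue, and a mutant retina may not quite meet that condition. It can be smaller, and wild-type cells may outgrow their neighbours. However, by 48 hours I'd expect a modest shift, particularly as the donor cells are leaving the cell cycle to differentiate. Even a generous 1.5-fold increase in coverage would move 20% only to about 30%. A three- to fourfold difference would be obvious in your stacks.

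Dextran tracing also relies on the label staying visible and within donor cells. It normally does over two days in zebrafish, and although precursors can engulf labelled debris, those puncta are easy to distinguish from columns spanning the retina.

I'd therefore take the result as good evidence that precursors preferentially associate with wild-type columns in the mutant retina, consistent with a preference for differentiating neurons. The lower sibling value fits, because there the unlabelled host also supplies neurons and donor columns offer nothing special. To answer your colleague, plot each eye's associated fraction against its column number or donor coverage, and compare it with randomly placed points in the same stack. I expect mutants to remain well above siblings at comparable graft sizes.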